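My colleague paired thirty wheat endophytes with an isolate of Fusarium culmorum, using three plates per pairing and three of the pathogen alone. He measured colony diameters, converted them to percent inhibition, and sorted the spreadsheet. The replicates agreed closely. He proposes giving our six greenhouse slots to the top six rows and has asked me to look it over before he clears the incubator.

This shortlist could discard the very endophytes that kill Fusarium. Mycelium can expand and then lyse, earning a mediocre score, while a tightly confined colony remains healthy.

He should keep all the plates and subculture a same-sized piece of Fusarium from each, sampling a fixed position clear of the endophyte. After the pathogen-only pieces have grown out well, he should express each outgrowth, minus the original piece, as a percentage of theirs. No outgrowth suggests killing, unless the endophyte came along and is still holding the pathogen back.

The screen also needs a second Fusarium strain, because lethality may not carry over between strains. A non-antagonistic isolate will show how much inhibition comes from merely sharing a plate. For filamentous endophytes he should also pair Fusarium with itself, which may nearly halve its growth.

I would then list inhibition and regrowth by strain, giving priority to safe, identified isolates that largely prevent one strain's recovery and inhibit the other beyond baseline. Strong reversible inhibitors deserve slots as well, since only plants can show which type protects wheat.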